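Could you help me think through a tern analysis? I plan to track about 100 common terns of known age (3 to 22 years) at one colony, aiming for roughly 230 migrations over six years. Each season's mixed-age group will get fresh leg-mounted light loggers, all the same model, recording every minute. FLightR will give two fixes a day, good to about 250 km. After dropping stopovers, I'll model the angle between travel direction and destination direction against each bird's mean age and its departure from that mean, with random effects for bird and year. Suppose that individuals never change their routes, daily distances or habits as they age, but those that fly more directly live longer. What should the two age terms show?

The two terms make different comparisons. Departure from mean age compares a bird with itself in other years, whereas mean age compares younger birds with older ones. If direct fliers live longer, the older birds are increasingly drawn from that group, even though no individual improves.

Position error deserves a check, because 250 km is comparable to a half-day's travel and will inflate the measured angles. To create a false within-bird trend, however, the error must change as a bird ages. That could happen if daily distances grew, migration dates shifted relative to the equinoxes, or loggers deteriorated. Here distances and habits are fixed and the loggers are fresh and identical, so the error should add scatter and compress differences between birds without imitating learning.

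A second concern is that each bird's age advances with the calendar, so a trend in winds or logger batches could leak into the within-bird term. This would require a sustained drift over the six years, which nothing here suggests, and the year effect should absorb ordinary seasonal fluctuations.

The mean-age coefficient should therefore be negative, with older birds showing smaller angles, and the within-bird coefficient should be near zero. The difference between these slopes is the signature of selective disappearance. With only about 2.3 migrations per bird, the within-bird estimate will be fairly imprecise, so the slopes should be contrasted directly. Whether the negative slope reaches significance depends on how strongly directness predicts survival.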